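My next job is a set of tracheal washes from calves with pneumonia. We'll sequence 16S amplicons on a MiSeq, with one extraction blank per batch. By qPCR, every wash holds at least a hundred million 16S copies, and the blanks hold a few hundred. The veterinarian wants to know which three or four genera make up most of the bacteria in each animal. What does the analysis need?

Airway washes make me pause, because they often contain hardly any bacteria. Below roughly 1,000 to 10,000 copies per respiratory sample, irreproducible taxa tend to take over the profile. Minor contaminants then show up in one PCR and miss the next, so a clean blank can't vouch for a taxon. With material like that, I'd amplify a blank several times and look for a steady dominant contaminant to measure the other taxa against.

These washes, though, carry a hundred million copies or more, at least ten thousand times the top of that range. Background DNA amounting to hundreds of copies can't supply a large share of their reads. Stray taxa may still occur at the bottom of the table, but the veterinarian is asking about the top.

One blank per batch is therefore enough. I'll inspect it for signs of a gross handling failure, do the normal read quality checks, assign taxonomy, and report each calf's leading genera by relative abundance.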